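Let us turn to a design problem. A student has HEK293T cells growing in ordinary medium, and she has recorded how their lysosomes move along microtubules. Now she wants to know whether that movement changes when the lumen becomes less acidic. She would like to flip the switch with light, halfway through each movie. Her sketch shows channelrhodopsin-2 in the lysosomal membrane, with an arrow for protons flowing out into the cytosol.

Her arrow leaves out V-ATPase. While that pump works, opening ChR2 makes lysosomes more acidic, possibly because escaping cations relieve the voltage that opposes pumping. Block the pump, and only then does pH rise. You cannot read the outcome off a channel's permeability.

What should she use? Lysosomal NpHR3.0, which pumps chloride and needs no inhibitor. She drives it at 594 nm and watches coexpressed lysosomal pHluorin under weak 488 nm light. Brightening within three minutes tells her acidity is falling. She should check this herself, because these directions rest on one cell line.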